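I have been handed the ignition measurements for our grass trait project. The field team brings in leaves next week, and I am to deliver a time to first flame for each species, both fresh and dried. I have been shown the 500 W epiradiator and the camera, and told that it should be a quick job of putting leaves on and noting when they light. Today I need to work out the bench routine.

What catches my attention is how thin grass blades are for so strong a heater. On the disc they could light the moment I let go, and I would only be timing my hand. Repeating that more often would hardly separate the species. I need slower heating first.

I will rig 2-mm mesh about 1 cm up, set a steady vertical airflow of 0.1 m/s, and look for 370–400 °C with a thermocouple on the empty wire. With 0.2 g of 2-cm cuttings, I expect something like 1–4 s, or 25–100 frames at 25 per second.

That recipe has little independent confirmation, so I will try my extremes. If the driest, thinnest leaves flash at once, the mesh goes up. If the wettest, thickest only smoulder, it comes down. After that it stays put, and the pilot variance sets my replication.

Fresh leaves must stay sealed and be tested within 48 hours. The rest get at least 48 hours at 70 °C. Fresh delay minus dry delay will give me each plant's moisture effect.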